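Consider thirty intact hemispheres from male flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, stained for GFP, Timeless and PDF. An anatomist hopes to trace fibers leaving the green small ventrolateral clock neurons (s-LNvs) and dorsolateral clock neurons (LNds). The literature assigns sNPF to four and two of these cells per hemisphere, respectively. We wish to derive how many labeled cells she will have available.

A cell turns detectably green only if the driver is sufficiently active there, whatever peptide it contains. Let m cells per hemisphere contain sNPF, each labeled with probability p. Then H hemispheres yield Hmp positives on average.

Using the peptide map assumes p = 1, predicting 120 s-LNvs and 60 LNds. For sNPF-GAL4, p is nearer a tenth in males, even with this antibody-stained reporter. Expect under 0.5 of each class per hemisphere, hence fewer than fifteen each, and about zero in females.

This rests on sparse evidence from one line, so estimate mp directly by scoring GFP in marker-identified cells.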